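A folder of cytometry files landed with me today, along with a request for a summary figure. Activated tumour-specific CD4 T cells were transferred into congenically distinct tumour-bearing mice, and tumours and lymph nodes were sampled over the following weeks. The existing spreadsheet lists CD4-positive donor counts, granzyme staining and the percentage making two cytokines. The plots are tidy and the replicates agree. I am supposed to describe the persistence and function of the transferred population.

My figure is about everything descended from the transfer, but this spreadsheet covers only cells displaying CD4. In tumours, a substantial CD4-negative population can appear within a week, with stronger killing and weaker cytokine co-production. Agreement between replicates cannot reassure me, since each would share the same omission.

So I will rebuild the hierarchy as live singlets, congenic marker, and finally CD4. Tumour-bearing controls without transferred cells should define background. For every tissue and date, I need f, the CD4-negative share of donors, from unstimulated tubes, because restimulation also reduces CD4.

Total donors should equal the old count divided by (1 − f). Any overall frequency is (1 − f) times the value in positive cells plus f times the value in negative cells. That means I must actually measure both subsets, and I will plot them beside the total.

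I should not presume f is large, as the supporting evidence comes from a single transgenic specificity. Wherever the files cannot be regated, my legend will say that only CD4-positive donors are described.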